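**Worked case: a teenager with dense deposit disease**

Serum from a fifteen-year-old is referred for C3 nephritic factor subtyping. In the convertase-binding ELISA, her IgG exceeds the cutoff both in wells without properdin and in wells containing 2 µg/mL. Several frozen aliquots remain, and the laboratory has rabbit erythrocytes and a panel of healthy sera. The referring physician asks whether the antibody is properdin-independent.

Test whether her serum stabilizes the convertase both with properdin active and with it blocked. Only activity in both conditions establishes independence. Activity confined to the blocked condition identifies a properdin-inhibited antibody, which can produce exactly the same pair of positive ELISA results. Activity confined to the unblocked condition indicates dependence.

Combine her serum 1:1 with normal serum, with and without Salp20 at 6.25 µg/mL of undiluted serum. Form convertases on the erythrocytes under C5 blockade, then develop lysis. Use times when controls have decayed to background, roughly 30 and 40 minutes unblocked and 50 and 60 minutes blocked. Express mean lysis relative to matching pooled normal serum, and call it positive above that condition's healthy mean ratio plus three standard deviations. Confirm by comparing how strongly her purified immunoglobulin acts in normal and properdin-depleted serum.

Then repeat the ELISA at zero, 0.5, 1, 2, 4 and higher µg/mL properdin. Binding that halves within a few µg/mL supports inhibition, although this guide is unvalidated and needs checking against functionally typed samples.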